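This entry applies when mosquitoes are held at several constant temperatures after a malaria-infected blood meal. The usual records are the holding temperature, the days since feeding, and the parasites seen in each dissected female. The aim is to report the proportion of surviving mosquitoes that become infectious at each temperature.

1. Score oocyst prevalence first, because it measures establishment.
2. Dissect 10–60 mosquitoes daily for gland sporozoites until prevalence is stable, so that delay is not mistaken for failure.
3. Divide that plateau by oocyst prevalence and report this conversion for every temperature, because heat also damages established infections. For Plasmodium falciparum in Anopheles gambiae, expect almost complete conversion in moderate conditions, falling above 28 °C to around one-seventh at 30 °C.
4. Use larger samples and one-degree spacing at the hot end, since the fall is steep and existing evidence is slight.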